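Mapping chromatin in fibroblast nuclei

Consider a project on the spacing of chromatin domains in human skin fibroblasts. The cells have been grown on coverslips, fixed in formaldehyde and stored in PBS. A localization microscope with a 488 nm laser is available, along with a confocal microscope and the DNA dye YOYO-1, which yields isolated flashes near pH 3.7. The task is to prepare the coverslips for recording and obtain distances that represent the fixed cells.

The most important choice is how quickly the pH falls. Replacing PBS with dilute acid seems harmless after fixation, yet it can remove about 40% of nuclear volume in ten minutes. This happens even in nearly salt-free water, where swelling might be expected. It also brings high background, sparse localizations and rapid bleaching. The mechanism of contraction is unknown, but a descent lasting hours distorts much less.

1. Permeabilize the cells and treat them with RNase. Apply about 12 nM YOYO-1 for 45–60 minutes, allowing it to reach the nuclear center, and wash.
2. Seal the coverslip in freshly prepared PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. The reaction consumes oxygen and gradually generates gluconic acid. An old mixture is already sour and acts like an acid exchange. Pyranose oxidase is unsuitable because it does not acidify.
3. Follow the pH in a parallel preparation. It should pass below 4 at around three hours and level off near 3.7 by five.
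4. When fluorescence is about a fifth of its starting value and separate flashes appear, record at 1–2 kW/cm².

To verify preservation, give a companion culture a 12-minute EdU pulse and attach a spectrally distinct dye after fixation. Collect confocal stacks of the same nuclei before and after acidification, then compare volumes, focus counts and nearest-neighbor distances between centroids. Around a tenth of the foci typically escape detection afterward, so slightly longer distances do not establish swelling. Confocal agreement cannot guarantee preservation at the finest scales.

For earlier recordings made by direct exchange without paired stacks, approximate the imaged volume as 0.6 times the PBS volume, and say so. This factor has a narrow basis in one human cell line and does not apply to slowly acidified samples.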